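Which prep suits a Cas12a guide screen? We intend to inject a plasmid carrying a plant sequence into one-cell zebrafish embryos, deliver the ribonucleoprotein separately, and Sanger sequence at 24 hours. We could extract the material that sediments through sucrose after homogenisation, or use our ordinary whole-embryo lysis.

**Best answer:** Ordinary lysis gives one number for copies in different circumstances, and any subgroup's distinctive behaviour gets watered down that way. A fracture calculator that treats all previous breaks alike similarly understates the risk for people who have had several.

With Cas9, cytoplasmic plasmid probably remains unedited and dilutes the edited nuclear copies. I'd suspect the same with Cas12a, which also relies on nuclear repair, so you could end up rejecting good guides.

Isolate nuclei before extracting DNA, using two cold spins through 1 M sucrose at 5,000 × g for 8 minutes each. Cas9 needs about twice its genomic dose for plasmids, which is only a starting point for Cas12a. Check a proven guide on its cloned target: if dilution matters, the pellet should show more editing than the cytoplasmic supernatant.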